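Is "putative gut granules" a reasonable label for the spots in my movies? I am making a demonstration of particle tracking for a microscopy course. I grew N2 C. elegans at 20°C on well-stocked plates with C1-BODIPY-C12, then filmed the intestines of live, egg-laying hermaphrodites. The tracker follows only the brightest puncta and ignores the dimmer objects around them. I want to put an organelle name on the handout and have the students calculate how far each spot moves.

Yes, that label is reasonable. The case in which it would mislead is a newly formed daf-2 dauer that ate the dye while developing. In those animals, the conspicuous round structures are largely lipid droplets, an assignment you can test by seeing whether they remain when a mutation such as glo-4 eliminates gut granules.

Your worms are laying eggs, so they are adults, and the dauer exception does not apply. Gut granules are still the usual first interpretation of the brightest puncta in an adult fed this dye. The word "putative" conveys the right confidence for an identification based on brightness, and you can run the exercise with the movies you have.

Keep your detection threshold, correct for any movement of the whole worm, and have students convert displacements using the pixel size. On the handout, write "putative gut granules (lysosome-related organelles) in live adults fed C1-BODIPY-C12". You might add that the dimmer objects can include lipid droplets, so students do not assume that everything fluorescent belongs to one compartment.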